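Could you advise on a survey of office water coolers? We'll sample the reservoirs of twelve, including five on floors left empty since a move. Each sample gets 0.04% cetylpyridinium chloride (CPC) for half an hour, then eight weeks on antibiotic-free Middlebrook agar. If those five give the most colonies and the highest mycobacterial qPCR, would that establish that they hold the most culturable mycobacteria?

Most people would ask about missing slow growers, but eight weeks is ample for the usual water species. What catches my attention is that an enrichment step is being treated as proof of identity. Enrichment leaves some unwanted material behind, and a measurement blind to the difference adds it to the target. Purified enzymes can look sluggish for what is probably this reason: the protein reading includes badly folded molecules along with good ones.

For you, CPC is the purification and the colony count is the indiscriminate reading. Standing reservoirs may grow enough other bacteria for their survivors to fill the plates, so those five could lead without yielding the most mycobacteria.

I can only suspect this in coolers. At building taps, however, CPC can lose its selectivity amid heavy background, with confirmed mycobacteria falling from at least 75% of isolates in cleaner water to below 10% in stagnant first draws. It happens even where qPCR is highest, because standing water can favour both groups.

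Use heterotrophic plate counts as your alarm instead. Then pick at least 10% of each cooler's colonies at random for MALDI-TOF, checking unidentified isolates by acid-fast staining or sequencing. Base your comparison on each count multiplied by its own confirmed share, and flag overgrown cultures as compromised, since competitors can also hide mycobacteria.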